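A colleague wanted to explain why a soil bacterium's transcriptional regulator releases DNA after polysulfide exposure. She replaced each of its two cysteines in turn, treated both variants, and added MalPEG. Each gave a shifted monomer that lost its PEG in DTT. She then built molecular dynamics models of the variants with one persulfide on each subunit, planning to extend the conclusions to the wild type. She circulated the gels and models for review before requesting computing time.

The simulations assume a covalent structure that these gels have not established. Sulfur incorporation is a reasonable conclusion. However, subunits tied together by polysulfide can come apart as they are PEGylated, sometimes so completely that no dimer remains visible. If that happened here, the models omit a crosslink that might itself explain DNA release.

Before using computing time, she should compare three aliquots of each treated protein by non-reducing SDS-PAGE, with no boiling. One receives nothing, one receives MalPEG, and one receives MalPEG and then excess DTT. The first is decisive: its dimer signal, divided by its combined monomer and dimer signal, estimates the original crosslinking. Efficient labeling cannot replace that measurement.

A variant that starts as monomer can reasonably be modeled with a terminal sulfur modification. One that starts as dimer and ends as PEGylated monomer calls for a bridged model, with the linkage treated as provisional.

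Both variants and the wild type need separate checks. Deleting one cysteine can send its partner to the neighboring subunit, while the intact pair may bridge internally.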